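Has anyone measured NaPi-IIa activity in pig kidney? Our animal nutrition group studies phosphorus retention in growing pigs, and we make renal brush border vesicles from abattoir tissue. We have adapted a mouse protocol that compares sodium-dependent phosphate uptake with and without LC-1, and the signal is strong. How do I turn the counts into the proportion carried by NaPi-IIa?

You need a selective inhibitor too, since LC-1 also targets NaPi-IIb/c. That hardly affects mouse estimates but raises human ones by around 20–40 percentage points, and you cannot assume that pigs resemble mice.

Measure sodium-dependent uptake side by side with vehicle (V), BAY-767 (S) and LC-1 (P). The NaPi-IIa proportion is (V − S)/V, the NaPi-IIb/c proportion is (S − P)/V, and P/V lies outside SLC34. Selectivity may differ in pigs, so titrate both compounds in your vesicles and test the chosen concentrations on all three porcine SLC34 transporters, expressed individually.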